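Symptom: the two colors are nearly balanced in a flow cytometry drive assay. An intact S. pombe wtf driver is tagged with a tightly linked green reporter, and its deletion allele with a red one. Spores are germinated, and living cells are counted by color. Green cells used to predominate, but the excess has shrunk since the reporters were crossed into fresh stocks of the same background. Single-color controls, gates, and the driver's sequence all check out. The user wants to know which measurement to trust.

The change followed a round of crossing, which points toward the parents' other wtf genes. Gene conversion can copy driver sequence into a paralog and make it an antidote. Red spores that inherit it survive, so the cytometer may be accurately reporting suppressed drive. Rechecking the driver and reporters cannot detect this.

1. Rank paralogs by protein similarity to the driver's poison, starting with antidote-only genes and including imperfect matches.
2. Amplify them from both current parents and the earlier stocks with unique flanking primers. Sanger-sequence each entire gene, since band sizes miss substitutions.
3. Align the alleles with one another, the reference, and the driver. Inspect the last exon and count repeats, because a single seven-residue repeat can decide suppression.
4. Delete a suspect locus in both parents, or substitute verified stocks, and run crosses with and without it side by side.

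Restored drive after deletion supports suppression, and that cross gives the better measure of the driver's strength. Sequence alone is not proof, and the frequency of such conversions is unknown. A clean screen leaves unrelated suppressors possible.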